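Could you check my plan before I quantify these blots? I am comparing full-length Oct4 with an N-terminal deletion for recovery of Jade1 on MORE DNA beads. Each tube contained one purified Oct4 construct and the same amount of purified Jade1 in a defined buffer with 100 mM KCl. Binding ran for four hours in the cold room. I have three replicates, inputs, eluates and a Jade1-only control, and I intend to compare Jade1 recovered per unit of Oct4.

Comparing partner recovered per unit of bait is standard, though it fails when a bait largely disappears during binding. That can happen to truncations in lysate, where ordinary inhibitor cocktails leave proteasomes active and MG-132 can help. Your tubes contain purified proteins in defined buffer, so that source of degradation is absent and MG-132 is unnecessary.

Go ahead as planned. Using unsaturated exposures, subtract the Jade1-only background from each eluted Jade1 signal, then divide by eluted Oct4, detected through an epitope both constructs share. Compare those ratios across your replicates.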